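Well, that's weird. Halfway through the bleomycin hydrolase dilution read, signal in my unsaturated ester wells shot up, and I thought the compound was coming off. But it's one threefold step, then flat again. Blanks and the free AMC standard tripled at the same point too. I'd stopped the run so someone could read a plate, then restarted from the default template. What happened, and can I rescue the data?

The restart almost certainly changed the reader's gain, either because the default template uses a different value or because it ran automatic gain again. Free AMC and blanks cannot respond to an inhibitor coming off, so their tripling puts the step in the measurement. Real recovery would appear as a gradually steepening slope in the inhibited wells.

The data are very likely rescuable. Compare the settings in the two files, looking at gain first, then wavelengths, bandwidths, read height and temperature. For each segment, subtract its own blanks and convert to AMC concentration using the standard read in that segment. Equivalently, divide the later blank-subtracted values by the ratio of the blank-subtracted standard after and before the restart, using the measured ratio rather than exactly three. Restore the real elapsed time from the timestamps, since the reaction continued during the pause.

The corrected DMSO control should have about the same slope on both sides of the gap, provided it was still linear. Check those bright wells for saturation, because readings at or near the detector limit cannot be recovered. Drop the first few minutes after the restart if the plate cooled. If the slopes still disagree, analyse the segments separately, expressing each rate relative to its own DMSO control. If that control saturated, use its earlier rate in AMC units and treat the later comparison as approximate.

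Since your ester wells were flat before and after the step, you have no sign of recovery over this read, assuming the diluted DMSO control was active. That fits either irreversible inhibition or very slow release, which a longer recovery experiment and intact MS would help distinguish.

I would only repeat the run if the controls are unusable or you want an uninterrupted trace for a figure. Keep the raw files with a note of the correction, and save your own template with a fixed gain that puts the highest expected AMC signal at about 70% of full scale.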